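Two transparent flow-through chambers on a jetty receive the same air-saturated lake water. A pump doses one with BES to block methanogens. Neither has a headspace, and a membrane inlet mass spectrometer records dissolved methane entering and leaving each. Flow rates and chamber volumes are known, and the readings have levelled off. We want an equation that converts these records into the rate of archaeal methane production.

These chambers contain both oxygen and light, conditions in which BES can itself increase methane production, sometimes many-fold.

At steady state, R = flow × (outlet − inlet concentration) / volume. With methanogenic production M and other net production P, the control gives R₀ = M + P. BES inhibits a fraction e and adds production S, giving R₁ = (1 − e)M + P + S. Hence R₀ − R₁ = eM − S.

Because S is unknown, matching traces cannot bound M, even when e = 1. Report the net BES effect, and assess methanogens independently through initial and final mcrA transcripts in the undosed chamber.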